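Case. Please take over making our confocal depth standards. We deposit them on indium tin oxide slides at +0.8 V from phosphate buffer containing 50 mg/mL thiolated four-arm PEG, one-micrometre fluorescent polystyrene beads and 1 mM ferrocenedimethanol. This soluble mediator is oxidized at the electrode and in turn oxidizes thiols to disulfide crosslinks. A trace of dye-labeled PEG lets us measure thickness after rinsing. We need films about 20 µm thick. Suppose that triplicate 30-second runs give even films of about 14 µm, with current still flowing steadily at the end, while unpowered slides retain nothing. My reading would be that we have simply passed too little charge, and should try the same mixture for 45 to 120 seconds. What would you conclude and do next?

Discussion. Let's see whether anything suggests that 14 µm is a ceiling, because that is what would make longer runs pointless.

The film might seal the electrode, as insulating electropolymers do. But a gel formed from 5% PEG is mostly water, and ferrocenedimethanol is small enough to diffuse through it. Your steady current also argues against passivation. Current alone does not prove growth, since the mediator can be oxidized without making crosslinks, so we should ask whether it can still reach fresh thiols.

With a typical small-molecule diffusion coefficient, it would cross 20 µm in about a second, perhaps a few in gel. As thiols near the electrode are consumed, oxidized mediator should travel farther before reacting, moving the gel front outward. A film this thin will hardly deplete the bath, so neither reach nor supply looks limiting.

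Could we be looking at adsorbed material or settled beads? The unpowered slides retain nothing, and three even films support controlled deposition. The beads could obstruct transport or obscure the upper surface if densely packed, but that seems unlikely at a loading useful for confocal standards. Rinsing may remove loose polymer or change swelling, yet you measure after rinsing, so those effects are already included in the thickness we are trying to increase. Air oxidation of the bulk mixture should also be minor over another minute or so.

That leaves the question of whether your time range is wide enough. If thickness grows linearly, 20 µm needs about 43 seconds. If it grows with the square root of time, it needs about 61 seconds. Going to 120 seconds leaves room for considerably slower growth, and the series itself would reveal a plateau.

I agree with your reading and am fairly confident that we just need more charge. I'll keep the mixture and +0.8 V unchanged, run triplicates at 45, 60, 90 and 120 seconds, measure them as before, and interpolate to 20 µm. I expect we will settle somewhere around 45 to 60 seconds.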